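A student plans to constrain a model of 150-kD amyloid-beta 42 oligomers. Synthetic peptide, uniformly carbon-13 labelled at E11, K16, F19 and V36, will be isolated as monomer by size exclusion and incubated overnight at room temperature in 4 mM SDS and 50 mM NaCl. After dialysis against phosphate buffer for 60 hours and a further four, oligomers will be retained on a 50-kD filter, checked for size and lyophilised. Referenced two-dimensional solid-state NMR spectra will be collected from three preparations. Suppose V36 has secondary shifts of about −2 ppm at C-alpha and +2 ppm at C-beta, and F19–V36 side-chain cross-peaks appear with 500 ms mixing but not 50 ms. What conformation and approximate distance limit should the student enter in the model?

The student should enter V36 in a beta-strand conformation, with backbone angles of roughly phi = −120° and psi = +130° and generous tolerances. The F19–V36 side-chain contact should be a loose upper limit of roughly 6–7 Å between the nearest labelled carbons.

Relative to random coil, a negative C-alpha shift together with a positive C-beta shift is the signature of an extended strand, and 2 ppm is well beyond normal referencing error. A helix would move C-alpha in the positive direction.

At 50 ms, carbon-13 spin diffusion mainly connects carbons within a residue. By 500 ms it reaches neighbouring side chains, so a peak seen only then indicates proximity. Because magnetisation is relayed through uniformly labelled residues, it does not give an exact distance. Every peptide carries both labels, so the restraint should allow the partners to lie in the same molecule or in different ones.

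Might SDS have steered the peptide into a structure that another detergent would not give? It might, but that would matter only when extending the model to differently prepared oligomers. Here the object being modelled is the 150-kD species made by this route, and the spectra come from that very material after long dialysis and a size check. Any influence of SDS on assembly is part of the structure being measured, so both restraints can be entered as they stand.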